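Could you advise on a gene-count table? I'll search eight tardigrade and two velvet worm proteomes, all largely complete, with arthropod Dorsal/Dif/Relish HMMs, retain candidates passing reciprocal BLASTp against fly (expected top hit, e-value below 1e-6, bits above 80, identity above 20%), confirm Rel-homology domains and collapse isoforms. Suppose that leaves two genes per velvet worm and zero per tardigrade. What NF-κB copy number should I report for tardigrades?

The HMMs pick up the Rel-homology domain, roughly 300 residues constrained by DNA binding and dimerisation, and the reciprocal search then sorts NF-κB proteins from relatives such as NFAT. So could the fly filter be throwing away a real but divergent tardigrade gene? Tardigrades do evolve quickly, but this domain is readily recognisable even between flies, mammals and sea anemones. At those distances I'd expect roughly 35 to 50% identity and scores well above 100 bits, so 20% and 80 bits leave plenty of room.

For the zero to be a filtering artefact, every copy in all eight tardigrades would need to have diverged far beyond that. Missing annotations are also unlikely to remove the same genes from eight largely complete proteomes, and the velvet worms show that the pipeline works outside arthropods. Loss is biologically credible too, since C. elegans manages without NF-κB.

I'd put zero for each tardigrade and two for each velvet worm, describing the tardigrade result as no NF-κB homologue detected, consistent with loss in that lineage.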